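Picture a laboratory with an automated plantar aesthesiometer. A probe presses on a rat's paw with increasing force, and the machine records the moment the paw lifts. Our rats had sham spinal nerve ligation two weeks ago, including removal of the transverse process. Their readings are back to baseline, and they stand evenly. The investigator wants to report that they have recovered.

Those rats may still be hyperalgesic on the operated side. The machine stops at withdrawal, so stronger forces go untested. Instead, apply filaments up to about 100 g, before surgery and at endpoint. Score nothing, contraction, withdrawal, moving away, and licking or biting from 0 to 4. Plot mean score against force, and measure the area above 1.2, from the preoperative threshold upward. Compare its change with the change in naive rats, claiming recovery only if the confidence interval excludes a meaningful excess. Evidence is thin and laboratories disagree, so check your own animals.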